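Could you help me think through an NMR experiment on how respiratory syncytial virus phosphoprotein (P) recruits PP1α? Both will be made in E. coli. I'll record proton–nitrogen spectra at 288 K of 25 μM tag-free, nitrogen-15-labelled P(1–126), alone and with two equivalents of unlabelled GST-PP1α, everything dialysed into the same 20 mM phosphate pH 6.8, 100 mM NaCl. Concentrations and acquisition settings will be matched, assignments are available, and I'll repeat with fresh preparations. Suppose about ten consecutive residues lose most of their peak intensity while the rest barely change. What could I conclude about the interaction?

Your peak intensities report how quickly each amide relaxes. When a short stretch of a disordered chain binds something as large as GST-PP1α, roughly 125 kDa as a dimer, slow tumbling or exchange broadens its peaks, while the flexible remainder stays visible. Without binding, you would expect an essentially unchanged spectrum. Viscosity, dilution or precipitation would affect peaks broadly, and shared dialysis makes a pH mismatch unlikely.

The spectrum does not identify which part of the fusion binds, so GST deserves a thought. To erase most of the signal at 50 μM, it would need to engage one particular segment appreciably. That is possible but unlikely for a soluble tag that is usually inert, whereas PP1 characteristically recruits partners through short motifs in disordered regions. GST's added mass would strengthen the broadening from real binding without inventing a site. One spectrum with 50 μM GST alone would settle this.

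Bacterially produced PP1 also usually carries manganese, which could broaden amides near acidic residues if it escaped. Dialysis should leave little free metal, however, and I would expect it to affect several acidic patches in P. Broadening by metal still held in the enzyme would itself require the proteins to meet.

You could reasonably conclude that P binds PP1α directly through a short segment at or around those ten residues, with the rest of the fragment remaining flexible. Neither another viral protein nor phosphorylation of P is required. Look for an RVxF-like sequence there, since mutating its valine or phenylalanine should restore the peaks and confirm the docking motif. The affected stretch may slightly exceed the actual contacts, and this single ratio will not give you an affinity, exclude sites beyond residue 126 or show what PP1α dephosphorylates.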